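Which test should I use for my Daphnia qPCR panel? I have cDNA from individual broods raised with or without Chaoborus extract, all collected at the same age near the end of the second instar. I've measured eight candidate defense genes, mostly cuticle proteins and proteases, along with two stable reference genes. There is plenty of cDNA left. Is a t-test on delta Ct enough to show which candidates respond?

Run kkv and nvd1 on that leftover cDNA first. Both rise toward premolt, and same-aged broods can occupy different molt sub-stages. Your candidates may follow molting more strongly than cue, so a t-test could mistake lagging broods for a response.

Plot the markers' delta Ct values against each other. If groups emerge, compare within those containing replicates of both treatments. Use the markers' first principal component as phase and fit `deltaCt ~ phase + treatment`, provided phases overlap. This qPCR adaptation is untested, so check that the two markers agree.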